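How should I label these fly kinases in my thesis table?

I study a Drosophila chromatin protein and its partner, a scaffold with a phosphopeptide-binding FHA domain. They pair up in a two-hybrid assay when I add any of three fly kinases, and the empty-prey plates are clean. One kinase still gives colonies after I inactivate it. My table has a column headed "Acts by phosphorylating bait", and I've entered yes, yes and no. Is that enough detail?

Change the "no" to "undetermined" and treat each "yes" as provisional. An inactive kinase may physically join your proteins well enough for colonies, even though its active version also strengthens binding through phosphorylation.

To fill the column, put bait into mammalian cells with each active kinase, its similarly expressed inactive version or vector alone. Normalize the immunoprecipitated bait's phosphoprotein staining to its total protein, and normalize bait pulled down by recombinant scaffold to input. Enter "candidate" where activity raises both above both controls beyond replicate variability, and "not detected" otherwise.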